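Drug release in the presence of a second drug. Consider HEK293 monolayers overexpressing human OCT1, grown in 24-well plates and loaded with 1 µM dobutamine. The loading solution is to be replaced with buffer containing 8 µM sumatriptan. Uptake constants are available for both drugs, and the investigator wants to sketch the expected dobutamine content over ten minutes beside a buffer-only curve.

Most people would calculate S/(Km + S), find that sumatriptan occupies under a fifth of the transporters, and sketch slightly faster loss through trans-stimulation. This is likely to miss both direction and size. Draw the sumatriptan curve above the control, about twice as high by two minutes and staying near that ratio through ten.

The occupancy formula describes only the outside of the membrane. Sumatriptan also enters, reaching at most Vmax × S/(Km + S) × time divided by cell water volume, which can mean tens of micromolar within a minute. Blockade from within is plausible but unproven. Even an absence of uptake inhibition would not exclude it.

Because the twofold expectation has a slender basis and suits only similar conditions, verify the sketch. After 60 minutes of loading and two washes, measure cellular dobutamine with and without sumatriptan at 0, 15 and 30 seconds and 2, 5 and 10 minutes. Include empty-vector wells and report treated-to-buffer ratios. Early samples matter because a twofold gap requires controls to have already lost at least half their load.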